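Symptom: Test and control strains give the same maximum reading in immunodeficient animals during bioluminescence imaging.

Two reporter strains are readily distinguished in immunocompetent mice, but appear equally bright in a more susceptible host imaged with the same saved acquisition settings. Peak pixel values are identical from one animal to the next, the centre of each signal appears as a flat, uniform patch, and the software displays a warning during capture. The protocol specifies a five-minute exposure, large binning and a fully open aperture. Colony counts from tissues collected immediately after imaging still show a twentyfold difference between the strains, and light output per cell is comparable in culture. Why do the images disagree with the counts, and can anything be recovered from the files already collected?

The camera is saturated. The susceptible mice carry more bacteria, and a five-minute exposure with large binning and an open aperture pushes both strains past the detector's limit, about 65,535 counts on a 16-bit system. Both then report the same ceiling, so trust the colony counts. To confirm, view the images in raw counts and check the saturation flag.

Clipped pixels cannot be restored by rescaling or converting to radiance, but some information survives:

- Any shorter exposures or earlier time points without saturation remain quantitative.
- Regions containing saturated pixels give only a lower bound on total flux and should be labelled accordingly.
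- Separate, unsaturated sites can be measured if they are clear of spill from the bright patch. The halo itself is not a reliable substitute for the peak.

For the next session, use auto-exposure or take a series at 1, 10 and 60 seconds with small or medium binning. If one second still saturates, close the aperture to f/4 or f/8. Aim for peaks between roughly 600 and 60,000 counts, then compare total flux in photons per second over identically sized regions, since calibrated units allow for different settings.

Image very bright animals separately from dim ones, and check for saturation before collecting tissues, while the image can still be retaken.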